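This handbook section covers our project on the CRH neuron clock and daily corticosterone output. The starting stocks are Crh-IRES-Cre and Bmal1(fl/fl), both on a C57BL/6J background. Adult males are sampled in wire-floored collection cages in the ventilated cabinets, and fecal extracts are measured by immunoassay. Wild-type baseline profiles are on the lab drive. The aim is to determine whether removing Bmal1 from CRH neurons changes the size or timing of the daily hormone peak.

1. Define knockouts as Crh(Cre/Cre); Bmal1(fl/fl). The customary single Cre copy can leave BMAL1 in paraventricular CRH neurons and hormone rhythms normal, producing a false negative.
2. Breed for three generations. Mate the stocks, backcross double heterozygotes to Bmal1(fl/fl), and intercross the resulting Crh(Cre/+); Bmal1(fl/fl) mice. This yields one quarter knockouts, one half single-copy controls and one quarter Cre-negative controls.
3. Test every pup for both Crh alleles, because a Cre band looks the same with either dose.
4. Maintain Crh(Cre/Cre); Bmal1(+/+) controls from the parental line. They expose knock-in side effects without forcing us to weaken the deletion. Stop using homozygotes if these mice have abnormal rhythms, locomotion or CRH neuron counts, or if the insertion disables Crh.
5. Validate before scaling up, because the evidence is narrow, covers only males, and is inconsistent between labs. Under the approved animal protocol, give intraventricular colchicine to reveal CRH cell bodies, perfuse 24 hours later, and co-stain CRH and BMAL1 at both Cre doses. Require knockouts to have normal numbers of CRH neurons lacking BMAL1, with staining preserved nearby and in the suprachiasmatic nucleus.
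6. Allow seven days of cage habituation and one of darkness, then collect four-hour fecal bins for three days in darkness. A light cycle could drive the neurons despite the deletion.
7. Calculate relative amplitude per mouse per day as the mean at circadian times 10–18 divided by the mean at 22–6, where 12 is subjective dusk. Knockouts should reach about half the control value, with unchanged troughs.
8. Run a Rayleigh test on peak times, because averaged curves make scattered peaks look flat. Controls should cluster early in the subjective night.
9. Combine control genotypes only after confirming retained BMAL1 and similar rhythms, so that partial deletion cannot distort the baseline.
10. Attribute effects to CRH cells generally, since this driver also acts outside the paraventricular nucleus.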